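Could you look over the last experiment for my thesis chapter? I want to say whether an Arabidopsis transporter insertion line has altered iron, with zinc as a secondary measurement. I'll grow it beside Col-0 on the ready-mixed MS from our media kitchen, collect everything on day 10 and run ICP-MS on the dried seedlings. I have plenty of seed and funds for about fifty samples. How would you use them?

Before booking the instrument, get the complete formulation of that MS and look for citrate, including ferric citrate. The standard recipe has none, but one product reportedly has 50 µM. Citrate lowers day-10 iron and can uncover a mutant zinc deficit that is otherwise unclear then, so having Col-0 on the same medium doesn't cancel it.

1. If the mix has no citrate, keep it as your only medium.
2. If citrate is present or undisclosed, also make MS from individual salts. Divide one batch, add citrate to 0, 50 and 100 µM, and bring each to pH 5.7. Sow both genotypes on all four media.
3. Collect three pools per combination on day 10 (about 200 seedlings each) and around day 13 (about 100), as a deficit can emerge later even without citrate. Four media make 48 samples.
4. Give them four distilled-water rinses and three days at 75°C, then weigh and analyse them.
5. Test the genotype-by-citrate interaction at each age.

If mutant-to-Col-0 ratios match across media, stay with the kitchen's mix. If only that mix differs, look for another ingredient. If the ratios follow citrate, write up the phenotype with the citrate level and age at which it appears.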